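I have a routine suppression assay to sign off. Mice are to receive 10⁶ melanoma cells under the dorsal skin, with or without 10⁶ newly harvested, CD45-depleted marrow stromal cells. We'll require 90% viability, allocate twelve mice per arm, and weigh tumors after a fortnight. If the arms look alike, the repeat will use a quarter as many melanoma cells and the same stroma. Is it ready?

Both rounds lean the same way: plenty of test cells per target, and then more. That strategy only searches well if a greater excess means a greater effect. If the relationship runs backwards, each attempted rescue takes me further from what works.

Cutting the melanoma cells looks like setting an easier challenge, but it lifts the stromal-to-tumor ratio from 1 to 4. These cells can suppress convincingly at 0.1, only faintly at 1, and not measurably at 2. I could collect two apparent failures and drop the project without ever visiting the useful range. The cause isn't known, nor whether the ratio or the absolute stromal number matters, but this fallback lowers neither.

I won't sign it yet. I'll fix melanoma at 10⁶ cells and make 10⁵ stromal cells the lead arm. Because other labs have had varying outcomes, I'll check the trend with arms at 10⁶ and 2 × 10⁶, plus the stroma-free control. I'll also rewrite the fallback so that any null at a ratio of 1 or above is followed by testing 0.1 before anything else changes.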